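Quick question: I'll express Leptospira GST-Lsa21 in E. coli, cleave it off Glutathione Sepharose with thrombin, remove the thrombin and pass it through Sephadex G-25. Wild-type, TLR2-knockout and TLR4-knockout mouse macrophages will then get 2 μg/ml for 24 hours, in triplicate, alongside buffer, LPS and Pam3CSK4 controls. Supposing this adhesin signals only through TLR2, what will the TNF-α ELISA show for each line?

Let's follow what reaches the cells. At 2 μg/ml, we have roughly 100 nM Lsa21. If it were pure and acted only through TLR2, we would see TNF-α from wild-type and TLR4-knockout cells, and baseline from TLR2 knockouts.

But we made it in E. coli, and no step specifically removes LPS. Washing the resin leaves some behind, and LPS aggregates run with the protein in the G-25 void volume. If we assume roughly 0.1–1% contamination by mass, we deliver 2–20 ng/ml. Macrophages begin responding around 0.1 ng/ml and approach saturation around 10 ng/ml, so we would need contamination below roughly 0.005%, which this purification is unlikely to achieve. Neither the buffer nor the agonist controls measure that carryover.

We should therefore expect TNF-α from all three lines. Wild-type will respond strongly, TLR2 knockouts will respond substantially through TLR4, possibly approaching wild-type, and TLR4 knockouts will retain the TLR2-driven response. That would falsely suggest that Lsa21 uses both receptors. To recover the TLR2-only pattern, we should remove endotoxin, for example with Triton X-114 followed by detergent removal, confirm less than about 0.1 EU/ml in the well, and run a GST-only mock purification to check for E. coli lipoproteins.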